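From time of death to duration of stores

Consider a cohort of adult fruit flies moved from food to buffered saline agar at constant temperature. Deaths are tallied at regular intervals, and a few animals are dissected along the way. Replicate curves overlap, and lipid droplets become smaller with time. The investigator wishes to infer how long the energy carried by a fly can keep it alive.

The usual approach equates survival with reserve duration, which assumes that the medium never hastens death.

Let a fly hold usable energy E and spend it at average rate r. Its stores last R = E/r. Let M be the time at which other stresses on that medium would kill it. In this simple model, we observe

T = min(R, M), so T ≤ R.

Replication sharpens T without moving it towards R. Droplets shrink whichever limit comes first. On phosphate-buffered saline the shortfall may be days, and the procedure follows from needing to reduce it.

First, raise M by retaining the holidic diet's mineral base. Per litre, autoclave 20 g agar in approximately 850 mL purified water, cool to about 60°C, and introduce 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Follow with separately dissolved CaCl₂·6H₂O and MgSO₄ at 250 mg apiece, FeSO₄·7H₂O and ZnSO₄·7H₂O at 25 mg apiece, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Finish with water alone. Cross-check these figures with the source formula.

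Second, standardise conditions: use 15 mated females per vial, 65% humidity, transfers every 48 hours and two daily counts. At 29°C, the largest T may approach ten days.

Third, test whether T depends on medium. Include saline, water agar and acid-free mineral agar at matched pH, since acetic acid contributes around 10 kcal/L. Unequal survival without calories means E alone cannot explain the earlier deaths.

Fourth, test whether T approaches R by quantifying triglyceride and glycogen near death.

Fifth, observe the added interval, piloting dissections through day seven or beyond. Early lipid accumulation in oenocytes reverses, and small droplets arise in adjoining fat body after roughly day five.

The empirical basis is thin, and minerals, pH or salt load could each explain the gain. No universal multiplier follows, so label T with medium, strain, sex and temperature.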